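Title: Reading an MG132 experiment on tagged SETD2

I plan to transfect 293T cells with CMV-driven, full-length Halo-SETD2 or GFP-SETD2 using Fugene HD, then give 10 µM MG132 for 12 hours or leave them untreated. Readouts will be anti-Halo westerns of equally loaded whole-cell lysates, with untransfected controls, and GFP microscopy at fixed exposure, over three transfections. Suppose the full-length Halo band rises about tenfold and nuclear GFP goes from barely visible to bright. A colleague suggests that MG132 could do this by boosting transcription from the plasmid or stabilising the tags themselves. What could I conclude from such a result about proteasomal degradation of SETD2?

A protein accumulates when it is made faster or removed more slowly, so the question is whether either of your colleague's alternatives could account for a tenfold rise.

Stabilisation of the tags is a poor explanation. Halo and GFP are unrelated, well-folded proteins that are normally long-lived, so there is little turnover for MG132 to block over 12 hours. You are also measuring the band at the size of the full-length fusion, which free tag cannot contribute to. If both fusions are short-lived, the obvious cause is the SETD2 that they share.

Transcription deserves more thought, because proteasome inhibitors can increase CMV-driven expression, and both constructs use that promoter. However, CMV is already very active in 293T cells, and prolonged MG132 treatment tends to depress translation. If the fusion were stable, the treated cells would have to make roughly nine times their normal accumulated stock in just 12 hours. That would take a very large induction of an already strong promoter. A modest contribution is plausible, but it is unlikely to explain most of the change. By contrast, a protein that is made continuously and destroyed quickly would behave just as you describe, being scarce at baseline and building up sharply when destruction stops. Running a tag-only CMV plasmid alongside would show how much the promoter contributes if you want to apportion the increase.

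The readouts also support each other. Equal loading and untransfected controls establish the band's increase and identity, whole-cell lysates argue against mere redistribution, and microscopy shows nuclear accumulation with a second tag.

If the result repeats across your three transfections, you can conclude that it is good evidence that proteasomal degradation keeps expressed full-length SETD2 at low levels in 293T cells. The tenfold figure describes accumulation of the tagged protein, rather than a measured change in its half-life.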